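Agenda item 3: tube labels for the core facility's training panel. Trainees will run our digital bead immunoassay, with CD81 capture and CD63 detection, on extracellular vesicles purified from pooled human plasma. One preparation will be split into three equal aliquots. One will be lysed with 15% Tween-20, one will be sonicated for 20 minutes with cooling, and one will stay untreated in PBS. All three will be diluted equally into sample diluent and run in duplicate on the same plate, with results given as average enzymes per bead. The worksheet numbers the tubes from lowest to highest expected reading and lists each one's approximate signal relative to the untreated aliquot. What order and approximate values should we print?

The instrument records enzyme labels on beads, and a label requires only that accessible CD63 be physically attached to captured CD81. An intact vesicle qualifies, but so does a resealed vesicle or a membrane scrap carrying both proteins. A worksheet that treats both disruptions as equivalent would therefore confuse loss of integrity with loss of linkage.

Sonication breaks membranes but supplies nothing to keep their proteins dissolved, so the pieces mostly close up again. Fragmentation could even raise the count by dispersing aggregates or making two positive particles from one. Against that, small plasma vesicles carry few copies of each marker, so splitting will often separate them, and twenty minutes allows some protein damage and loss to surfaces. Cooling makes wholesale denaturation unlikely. The assumption so far has been that resealing and copy number can predict how many pieces keep both markers. Neither has been measured for this preparation, and a resealed piece is still invisible if it holds only one. The same uncertainty applies to the detergent: does lysis separate the proteins, or merely release patches containing both? Tween-20 is mild and tetraspanins cluster, so it could multiply the detectable objects.

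The balance cannot be settled by argument, and the directions here are purely experimental findings. Twenty minutes of sonication tends to bring the paired signal close to background. Tween-20 at 15% tends to increase it, by a factor of about two to three, probably because many fragments retain both proteins. Support for the exact size is slim, and a few wells of each aliquot beside a blank would reveal any local difference.

Print tube 1 as sonicated, near background; tube 2 as untreated, 100%; and tube 3 as Tween-20, approximately 200 to 300%. Run those wells before finalizing the labels, as the values may vary with the preparation and sonicator.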